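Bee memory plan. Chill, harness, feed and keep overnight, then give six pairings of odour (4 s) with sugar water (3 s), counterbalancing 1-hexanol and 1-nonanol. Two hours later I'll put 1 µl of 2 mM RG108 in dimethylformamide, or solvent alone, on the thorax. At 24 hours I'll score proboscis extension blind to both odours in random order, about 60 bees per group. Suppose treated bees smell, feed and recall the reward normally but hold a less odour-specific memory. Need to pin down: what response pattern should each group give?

Following a bee through your protocol, chilling can disturb memory and harnessing stresses her, but both begin the night before training and are shared between groups. Sugar also satiates her, so evening feeding affects willingness to respond, again equally. The odours differ in volatility and salience, with hexanol evaporating faster, but counterbalancing spreads that across trained and novel roles. The first unrewarded test may weaken the second response, which random order handles.

Dimethylformamide does more than dissolve the drug. It penetrates the cuticle, and 1 µl is roughly 1% of a bee's mass, so it could depress responding. However, both groups receive it after acquisition and have about 22 hours to recover. It would have to nearly silence the controls to hide the comparison, which is unlikely.

RG108 could in principle alter smell or sugar responsiveness, making bees extend to anything and mimicking lost specificity. That would require a sizeable sensory or motivational change at testing, whereas your premise is that smelling, feeding and reward recall are normal. It therefore doesn't change the prediction.

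Expect solvent bees to respond often to the trained odour and much less to the novel one, with some generalisation between these two alcohols. Treated bees should respond about as often to the trained odour but more often to the novel one. As a rough illustration, trained and novel responses might be 80% and 30% in controls, against 80% and 55% with RG108. Bee by bee, treatment should shift animals from responding only to the trained odour to responding to both, with little change in nonresponders.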